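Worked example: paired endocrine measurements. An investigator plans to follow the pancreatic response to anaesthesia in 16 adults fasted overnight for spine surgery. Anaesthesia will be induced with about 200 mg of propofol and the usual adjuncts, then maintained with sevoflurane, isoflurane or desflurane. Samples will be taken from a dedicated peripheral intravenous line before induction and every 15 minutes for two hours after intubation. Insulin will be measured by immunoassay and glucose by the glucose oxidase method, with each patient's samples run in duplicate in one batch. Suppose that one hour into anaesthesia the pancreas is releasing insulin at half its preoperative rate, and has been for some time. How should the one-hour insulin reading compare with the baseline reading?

At steady state, peripheral insulin concentration is proportional to secretion multiplied by the fraction escaping the liver, divided by systemic clearance. Insulin has a plasma half-life of roughly five minutes, so 20 to 30 minutes at the new secretion rate is enough for the concentration to settle. Little preoperative insulin will remain at one hour.

The main concern is that anaesthesia could alter hepatic removal. The liver normally extracts roughly half of portal insulin on the first pass. With systemic clearance unchanged, extraction would have to fall from 50% to nearly zero to conceal a halving of secretion. A shift to 40% or 60% would give readings of about 60% or 40% of baseline. Volatile agents can reduce hepatic blood flow, perhaps by 20 to 30% as a rough estimate, but slower flow tends to increase first-pass extraction while reducing clearance of recirculating insulin, so these effects partly offset each other. Fasting concentrations are also well below those that saturate hepatic uptake. Changes in liver and kidney handling could therefore shift the ratio modestly, but are unlikely to erase the fall.

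The assay must also have room to register a decrease. Typical fasting insulin is roughly 5 to 10 mU/L, so half would be 2.5 to 5 mU/L, above the limit of about 1 mU/L or less for a sensitive modern immunoassay. Duplicate imprecision of roughly 5 to 10% is small beside a 50% change, although patients starting very low will give less precise ratios.

The one-hour insulin reading should be about half the baseline reading, for example falling from 8 to around 4 mU/L, and perhaps slightly higher if clearance declines. Glucose may stay level or rise, but this does not alter the prediction, because the secretion rate is already specified.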